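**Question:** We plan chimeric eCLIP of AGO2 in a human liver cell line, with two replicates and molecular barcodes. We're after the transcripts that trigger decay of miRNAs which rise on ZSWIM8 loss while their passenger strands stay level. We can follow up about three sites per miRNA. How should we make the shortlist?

**Best answer:** Many would ask whether those miRNAs are simply transcribed faster, but that would lift the passenger strands too.

My concern is that your assay sees only the entry requirement for the process you want. Qualifying for something doesn't ensure completing it, so such readouts overpromise. Pancreatic progenitors grown from stem cells, for instance, can display both standard identity markers and still yield few insulin-making cells.

Your entry requirement is binding. Chimera counts reflect expression and ligation as well, and probably say little about the 3′ pairing that reshapes AGO for degradation. Picking the biggest peaks could spend every slot on ordinary targets. Findings vary between labs, and for human liver cells this is a suspicion to test.

Let even modest chimera support establish binding. Then require a perfect seed match, no subsequent run of over seven mismatches, six contiguous pairs within the miRNA's final 13 bases, and conservation of both paired stretches. Order the survivors by RNAhybrid energy for the miRNA's 3′ region only. Check that known triggers rank well, then screen by CRISPRi and delete the sites that score.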